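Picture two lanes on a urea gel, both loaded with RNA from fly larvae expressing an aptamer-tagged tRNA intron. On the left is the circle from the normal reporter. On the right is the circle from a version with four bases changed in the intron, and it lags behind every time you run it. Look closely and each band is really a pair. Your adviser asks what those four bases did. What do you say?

You say, "It runs slower, and I don't yet know why." Don't even hint at a different cut. Circles can hold their shape in urea, so equal lengths can travel unequally, and one junction can turn up in two bands. Make cDNA, amplify with primers pointing outward, and sequence several clones per reporter. Has the circle gained exon bases or lost intron bases? If so, a boundary moved. If the junctions match, your best candidates are folding or modification, though both remain unproven. The gel alone cannot tell you which case you have.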